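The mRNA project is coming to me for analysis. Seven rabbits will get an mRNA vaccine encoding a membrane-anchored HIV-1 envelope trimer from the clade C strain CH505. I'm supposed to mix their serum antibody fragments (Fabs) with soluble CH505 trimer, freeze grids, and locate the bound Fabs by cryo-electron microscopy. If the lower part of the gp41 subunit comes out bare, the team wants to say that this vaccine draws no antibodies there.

That claim rests entirely on seeing nothing, so I need to think about the protein I'm looking with. In rabbits immunized with another trimer, AMC011, negative-stain maps on the vaccine protein miss gp41 responses that its relative AMC009 reveals. The second trimer adds responses in a sizable minority of those animals. That benefit isn't established for CH505 or for frozen grids, but if it carries over, we would credit our vaccine with avoiding a site that it actually targets.

Here is what I'll do.

1. I'll find a stable relative of CH505 that conserves the lower gp41 surface. Another clade C trimer with about 85% amino acid similarity is a sensible first candidate. I won't discard it just because the sera bind it weakly in ELISA.
2. I'll include every rabbit whose bare map supports the claim. Picking two or three could skip exactly the animals that matter.
3. From each of those sera, I'll make one complex with the relative and a fresh one with CH505, keeping Fab input and particle counts equal. Without the CH505 repeat, I couldn't tell whether a new Fab appeared because I changed the protein or simply because I looked twice.
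4. I'll compare both with the original maps. If only the relative adds sites, all seven rabbits get mapped on both trimers. If the CH505 repeat adds sites, I'll try replicates or more particles first. If neither adds anything, I'll stay with CH505.

This means reserving enough Fab for three complexes per rabbit, counting the original, and warning the facility about the extra grids. Any site that stays bare will go into the report as "not detected with these probes." I'll start sourcing the second trimer now so that it is ready before the bleeds.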